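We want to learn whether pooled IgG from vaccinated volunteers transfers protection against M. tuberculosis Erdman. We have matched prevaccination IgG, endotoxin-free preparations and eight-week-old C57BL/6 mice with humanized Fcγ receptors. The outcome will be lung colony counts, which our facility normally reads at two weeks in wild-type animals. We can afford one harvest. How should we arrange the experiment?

Your facility's experience comes from a relative of the animal you will use. A shared strain name can conceal extra activities, which then look like properties of whatever is being tested. Supposedly identical fission yeast stocks, for example, can harbour an antidote to a spore-killing gene, making a working killer seem feeble.

Your mice could similarly obscure working IgG, although their mechanism is unknown. On limited evidence, they can hold fewer lung bacteria than wild-type mice at two weeks without any treatment, drawing level by four. With the prevaccination group already low, you might wrongly decide that vaccination adds nothing.

Spend your one harvest at about three weeks. Inject each pool the day before infection and again ten days after it to maintain exposure. Anti-human antibodies take four to five weeks to rise, so you should finish ahead of them. Before interpreting a negative result, confirm that the prevaccination group's counts sit far enough above the detection limit to reveal the reduction you expect.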